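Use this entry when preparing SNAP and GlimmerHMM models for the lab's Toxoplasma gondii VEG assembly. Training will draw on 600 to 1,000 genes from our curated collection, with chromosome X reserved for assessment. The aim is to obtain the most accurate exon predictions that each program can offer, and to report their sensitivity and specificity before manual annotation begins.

Each training record is made by cutting a curated gene out of the assembly with a stretch of flanking DNA at both ends. The program receives the whole record, so its eventual scores reflect where we cut as well as which genes we chose. One cut does not suit both programs.

1. Fix a single gene list with nothing from chromosome X. This keeps the assessment independent and gives both programs the same gene structures.

2. Export the list for SNAP with 250 bases on each side. This is the step that matters most. At our training size, 1,000-base flanks reduce its exon sensitivity and specificity by up to about ten percentage points, enough to offset a fourfold increase in curated genes.

3. Export the list again for GlimmerHMM with 1,000 bases on each side. Its exon scores change little with flank length, but reusing SNAP's short records sacrifices some five points of per-nucleotide accuracy when training on 1,000 genes.

4. Inspect both exports, correcting coordinates and repairing rejected genes. Otherwise the programs may learn from fewer or different structures than you intended.

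5. Train each program on its own records and predict across chromosome X. Score only within curated genes, where the answer is known.

6. Count an exon as correct when both boundaries match. Report correct exons as a share of curated exons for sensitivity, and as a share of predicted exons for specificity. Always include these figures, because SNAP's whole-gene accuracy stays almost unchanged when long flanks damage its exon calls.

7. Plan for manual correction. SNAP gets most exons wrong even with short flanks, so that alone does not signal a failed run.

8. File each model with its gene list and flank length so that it can be rebuilt, and release the 250-base SNAP model and the 1,000-base GlimmerHMM model to the annotators.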